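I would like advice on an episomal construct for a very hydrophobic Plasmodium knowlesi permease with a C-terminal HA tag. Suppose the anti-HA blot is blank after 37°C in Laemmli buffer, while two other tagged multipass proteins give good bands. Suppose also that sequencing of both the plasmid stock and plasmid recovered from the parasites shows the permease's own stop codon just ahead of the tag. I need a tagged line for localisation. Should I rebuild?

An anti-HA band arises when ribosomes translate the tag as part of the protein, and that fusion then passes through sample preparation, the gel and transfer to meet the antibody. Preparation is worth questioning when the fusion could be present. A very hydrophobic Plasmodium protein can be missed at 37°C yet detected after room-temperature incubation, to judge from bench observations of one protein.

In your case, translation ends before the tag. The permease carries no HA for any sample treatment to reveal, so the construct accounts for the blank lane.

Remove the stop codon by site-directed mutagenesis, or amplify the coding region without it and clone it back in. Keep the permease, linker and HA in one reading frame, with a stop after the tag. Sequence the insert and junctions as you would for any new plasmid, then transfect and select. Blot the new line beside untagged parasites with your normal 37°C preparation. Go ahead and order the primers for the rebuild.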